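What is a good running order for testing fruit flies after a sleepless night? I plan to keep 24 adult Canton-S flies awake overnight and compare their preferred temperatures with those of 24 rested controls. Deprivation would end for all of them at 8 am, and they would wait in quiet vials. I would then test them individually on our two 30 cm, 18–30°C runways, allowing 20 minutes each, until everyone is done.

Your waiting flies would sleep off the effect. In Canton-S, sleep disruption raises preference by roughly 1–2°C, and two hours of recovery sleep erases the shift from overnight deprivation. Preference also climbs during the day.

Stagger deprivation so that each fly comes off just before its trial, and alternate deprived and rested flies within a fixed two-hour morning window. Aim for three-minute trials, which give rested Canton-S adults, alone on a 30 cm gradient, about the same mean as 10–20 minutes. You could then fit 24–30 flies on each runway.

**Reply:** Can I count on three minutes being enough for exhausted flies?

**Answer:** No, agreement with longer trials is unsettled for them, and a sluggish fly might still be on its way. Over several mornings, read about 12 deprived and 12 rested flies at 3, 10 and 20 minutes, varying the release point. Compare any changes with that 1–2°C effect. Wait longer if readings drift, and average several if flies wander. If individual readings and the group gap hold, go with three minutes.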